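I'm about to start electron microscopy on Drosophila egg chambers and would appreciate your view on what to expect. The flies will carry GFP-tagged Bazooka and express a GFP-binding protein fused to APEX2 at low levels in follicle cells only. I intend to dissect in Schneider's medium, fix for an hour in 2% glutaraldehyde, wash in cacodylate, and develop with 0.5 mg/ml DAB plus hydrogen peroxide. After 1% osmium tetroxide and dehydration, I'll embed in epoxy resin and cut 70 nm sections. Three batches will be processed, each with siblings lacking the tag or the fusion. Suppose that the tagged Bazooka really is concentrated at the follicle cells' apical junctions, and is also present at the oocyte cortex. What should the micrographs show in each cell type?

APEX2 remains active after glutaraldehyde fixation and converts DAB into a local polymer that binds osmium. Dark contrast therefore marks tagged Bazooka only where the GFP-binding fusion is present to bind it.

In follicle cells, expect dark patches on the cytoplasmic side of the apical adherens junctions, with little diffuse background at your low expression level. The oocyte cortex should show only ordinary osmium contrast despite containing Bazooka, because the oocyte makes no probe and the fusion is too large to pass through gap junctions. Siblings lacking the tag may show faint diffuse follicle staining, and those lacking the fusion should have no specific deposit. Labelling the oocyte pool would require germline probe expression.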